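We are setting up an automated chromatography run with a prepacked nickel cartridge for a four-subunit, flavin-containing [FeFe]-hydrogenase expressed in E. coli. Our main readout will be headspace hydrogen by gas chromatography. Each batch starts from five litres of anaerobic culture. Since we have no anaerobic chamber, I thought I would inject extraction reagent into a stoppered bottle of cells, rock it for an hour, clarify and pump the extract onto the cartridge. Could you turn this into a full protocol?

Replace the extraction reagent with sonication in buffer containing dithiothreitol (DTT) and flavin mononucleotide (FMN). A detergent cocktail can give you an elution peak whose specific activity is dozens of times too low, and hydrogen evolution suffers as well as uptake. The stoppered bottle is not worth that risk, because simple gas handling can protect the enzyme during sonication.

1. Saturate every buffer with nitrogen, including those feeding the pumps. Flush the pellet, suspension and extract with argon.

2. Suspend each batch in 50 mL of 50 mM Tris-HCl (pH 7.5), 150 mM NaCl, 25 mM imidazole, 1 mM DTT and 2 mM FMN. Add lysozyme and DNase I.

3. Sonicate under argon with the tip submerged, at about 20% amplitude. Alternate 5-second pulses and 5-second rests for 40 minutes, using ice water to stay below 10 °C. Probes differ, so stop when released protein or activity levels off.

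4. Centrifuge in sealed tubes at 20,000 × g for 20 minutes at 4 °C. Promptly load the cartridge, equilibrated in the same buffer minus FMN, then wash and elute with imidazole.

5. Measure activity per milligram in extract and eluate. Follow benzyl viologen reduction at 578 nm and 37 °C in hydrogen-saturated buffer against a nitrogen-saturated control, starting with about 20 µg of purified enzyme. Use your chromatograph to confirm hydrogen production from reduced methyl viologen. Neither assay establishes activity with physiological partners.

6. Check that the cartridge tolerates dithionite, then run preparations with and without a fresh addition. Some single-subunit hydrogenases reportedly decay faster without it. The 3 mM used for those is a starting point, but its value for your complex is unknown.

Support for this approach comes from a single complex, and the damage could reflect detergent, oxidation or cofactor loss, so change the buffer and lysis together. If you still want the bottle workflow, first divide one pellet between both methods, match the additives and compare specific activities.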